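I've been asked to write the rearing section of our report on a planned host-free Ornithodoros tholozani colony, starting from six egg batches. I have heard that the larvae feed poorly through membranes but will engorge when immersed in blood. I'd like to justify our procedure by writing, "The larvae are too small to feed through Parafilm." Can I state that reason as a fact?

No, size is only a possibility. The film could be unsuitable, or attachment cues could be missing. Immersion sidesteps all three, so its success can't tell me which matters. Nor can I call it proven better, since duration, temperature and tick stock could also explain the contrast.

I'll write: "Because bench experience indicates poor larval feeding through membranes, groups of five larvae will be immersed overnight in 100 µL of heparinized bovine blood at 35°C. This supports engorgement and moulting, with mortality averaging under one in ten. Later stages will be membrane-fed."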